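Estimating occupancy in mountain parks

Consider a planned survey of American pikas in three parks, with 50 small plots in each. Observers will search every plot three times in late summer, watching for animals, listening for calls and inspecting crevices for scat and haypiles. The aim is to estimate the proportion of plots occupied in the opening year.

Plan from the outset to fit two models, one that permits false detections and one that does not. The standard analysis pools all sign and allows only for overlooked animals. Giving each sign its own true and false detection probabilities lowers estimated initial occupancy by about a quarter, a dependence that readers of the standard result alone would never see.

Observers may misplace calls from beyond the boundary or judge old sign to be fresh. On the other hand, the model could mistake sparse but real sign on lightly used plots for error. It is therefore unresolved which estimate is more accurate.

In the field, grade observations individually. One workable scheme assumes that a sighting, fresh mucus-bound scat, or fresh scat together with a fresh haypile is unambiguous. Calls, fresh haypiles and all other fresh scat are ambiguous. Scat thus contributes to both grades.

Next, discard old sign and build a binary record for each sign, plot and survey, keeping the grades apart. Counts of scat and haypiles fit poorly, and binary coding removes that problem. Allow detection to differ among signs and parks, because both differences are large. At occupied plots, fresh scat is found on average over twice as often as calls or fresh haypiles.

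Then model each record as

y_s ~ Bernoulli(z·p_s + (1−z)·f_s).

Here z is 1 if the plot is occupied that season and 0 otherwise, p_s is the chance of recording sign s at an occupied plot, and f_s is that chance at an empty one. Fix f_s at zero for unambiguous observations, which makes the remaining rates estimable. For the companion model, keep the separate p_s values and fix every f_s at zero.

Finally, refit under different priors and a stricter scheme, such as accepting only sightings as unambiguous. Report the two occupancy estimates side by side, with their intervals and the amount these choices move them.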